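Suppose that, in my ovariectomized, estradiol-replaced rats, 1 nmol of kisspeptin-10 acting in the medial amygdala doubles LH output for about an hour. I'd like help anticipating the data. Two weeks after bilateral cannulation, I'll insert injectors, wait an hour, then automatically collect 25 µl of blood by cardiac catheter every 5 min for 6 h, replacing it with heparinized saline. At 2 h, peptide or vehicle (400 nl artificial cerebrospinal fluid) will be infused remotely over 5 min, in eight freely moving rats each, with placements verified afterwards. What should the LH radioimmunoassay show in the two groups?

Let's follow the hormone from pituitary to tube. LH comes out in pulses and clears with a half-life of very roughly 10 to 20 minutes, so five-minute samples will readily follow an hour of doubled output. Remote infusion, three hours after injector insertion, keeps handling stress away from the response.

Could the bleeding distort things? We take about 72 samples, totalling 1.8 ml, roughly a tenth of a 250 g rat's blood. Only about 0.9 ml has gone by the end of the response, and the volume is replaced. That is far too little to hide a doubling, and controls lose the same amount.

We should also consider estradiol, which could push LH towards the detection limit in such small samples or, at high doses, trigger an afternoon surge. Ordinary low-dose replacement leaves measurable pulses without a surge, and our two-hour baseline and time-matched controls would reveal either problem.

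So we expect similar pulsatile baselines in both groups, with vehicle rats carrying on essentially unchanged. In correctly placed kisspeptin rats, LH should climb over the first 15 to 30 minutes of the response, approach twice baseline, and settle back within roughly an hour after secretion normalizes. Because concentration lags secretion, the first hour's area under the curve should be roughly 1.5 to 1.8 times baseline, with the remaining excess spilling into the next hour. Individual traces will be jagged, and the extra output could appear as larger pulses, more frequent pulses or both, but the group difference should be clear.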